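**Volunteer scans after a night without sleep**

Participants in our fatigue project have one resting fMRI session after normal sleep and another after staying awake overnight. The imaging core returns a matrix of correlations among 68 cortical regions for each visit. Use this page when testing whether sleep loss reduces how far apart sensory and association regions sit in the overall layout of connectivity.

1. Write down four diffusion embedding configurations before looking at group differences. Make cosine at 10% density the lead analysis, with normalized angle at 10%, 50% and 90% alongside. The standard choice, sparse normalized angle, can miss state effects in small matrices, possibly because it drops weak connections and evens out affinities.
2. Fix alpha at 0.5. Kernel and density are much likelier to alter the answer.
3. Enter BrainSpace sparsity as one minus density, because it specifies the fraction discarded.
4. Verify that each affinity graph forms one connected piece. Otherwise, increase density for everyone, since broken graphs produce inflated ranges.
5. Subtract the lowest first-gradient score from the highest, and pair visits within a configuration. Different configurations have different scales.
6. Tabulate all four standardized effects. Choosing by significance invites false positives, while trusting the standard configuration alone risks a false negative.
7. Check that the signs match and, if recovery scans exist, that the change reverses. The guidance comes from scant animal evidence, and cosine has not been shown to be best in people.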